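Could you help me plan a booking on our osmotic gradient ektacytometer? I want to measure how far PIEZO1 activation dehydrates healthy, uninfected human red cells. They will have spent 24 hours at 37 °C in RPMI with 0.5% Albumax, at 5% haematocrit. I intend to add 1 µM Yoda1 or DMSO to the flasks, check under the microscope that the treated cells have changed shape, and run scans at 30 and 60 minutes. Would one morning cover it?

Book the late afternoon and the next morning too. Under your conditions, Yoda1 needs roughly 6 hours to produce detectable dehydration. Calcium entry and shape change take only minutes, so your microscope check will look encouraging long before there is much water loss to measure. Fragility curves overlap vehicle for about 3 hours. Your instrument might catch something subtler, but a first-hour scan would miss the later response.

1. Dose early and scan at 6 and 24 hours, each time beside a DMSO flask of the same age. Look for movement toward lower osmolality, and run conventional fragility curves alongside. If you also test a function such as deformability at 60 minutes, measure hydration then, because later samples cannot supply that value.

2. Prepare a positive control from fresh, washed cells at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. Give them 1 µM Yoda1 or DMSO for 30 minutes at 37 °C, which is long enough in this buffer. A shift shows that the stock and assay work, without telling you how much drug is free in your flasks.

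3. Confirm any late shift by weighing pellets, drying them overnight at 80 °C and reweighing, then measuring potassium and sodium by flame spectroscopy. Water should fall as the curves move, with more potassium lost than sodium gained.

4. If you want morning-only sessions eventually, first divide your usual cells, at 5% haematocrit, among ordinary medium, medium brought to 2 mM calcium, and the saline. Read fragility after 30 minutes with 1 µM Yoda1 or DMSO. A shift in ordinary medium permits early sampling. Extra calcium may not help, but if medium works only with it, either supplement or sample late. If only the saline or positive control responds, stay with long incubations. If even the positive control fails along with the rest, troubleshoot the drug and assay.

For this run, reserve the 6- and 24-hour slots.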